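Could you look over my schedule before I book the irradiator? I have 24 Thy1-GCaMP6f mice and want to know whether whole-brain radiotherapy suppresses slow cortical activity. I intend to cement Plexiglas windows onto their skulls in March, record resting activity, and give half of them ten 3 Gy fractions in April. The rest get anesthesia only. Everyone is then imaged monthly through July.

Move the surgery to after the radiation. That course can spoil the optics of a window already in place, which could look like suppressed activity. Your anesthesia group's windows escape the exposure, so they cannot control for it.

Randomize now, drop the March recordings, and treat in April. Implant everyone roughly one to two weeks later, health permitting, then compare irradiated mice with their age-matched shams at each monthly visit.

That delay is unvalidated and the window damage is poorly characterized, so check brightness, reflectance, and vessel edges at unchanged settings every time.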